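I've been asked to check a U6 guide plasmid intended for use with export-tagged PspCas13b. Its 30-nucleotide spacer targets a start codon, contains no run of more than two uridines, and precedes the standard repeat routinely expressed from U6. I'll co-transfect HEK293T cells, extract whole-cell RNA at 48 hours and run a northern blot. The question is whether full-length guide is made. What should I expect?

Premature termination is the usual fear with U6, but this spacer adds no uridine run to a repeat that U6 routinely expresses. More interesting is that we're verifying production of something that has to work in another compartment. A molecule can be abundant and still seem useless if it never gets there. U6 guides do remain mostly nuclear, which weakens translation blocking and is the reason for using capped, exported U1 guides in such experiments.

For that to distort my result, though, the measurement would have to depend on location. Whole-cell extraction pools nucleus and cytoplasm. My guide may well be retained, but it ends up in the same tube either way, and I'm asked only whether it is made intact.

I expect a band near the combined length of spacer and repeat, absent from cells without the guide plasmid. I'll run the U6 construct as supplied on a denaturing gel beside small-RNA markers, probe for the spacer, and report the size.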